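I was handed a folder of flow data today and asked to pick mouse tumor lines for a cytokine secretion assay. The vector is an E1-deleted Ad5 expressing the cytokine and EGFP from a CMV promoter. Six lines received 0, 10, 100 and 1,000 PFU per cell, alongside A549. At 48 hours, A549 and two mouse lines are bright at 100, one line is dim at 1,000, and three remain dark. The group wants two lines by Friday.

Do I have any reason to hold on to the dark lines? I would if this were an immune study with an E1A-intact oncolytic virus. That kind of infection can stall in mouse cells after early expression, leaving them without fluorescence even though they make E1A, may raise MHC I and CD80, and may respond as tumors. An E1A blot would then decide what stays.

This vector is E1-deleted, however. It has no E1A to express, so that blot would tell me nothing about entry. We also need cells that make the payload, and EGFP is a sensible first measure of transgene expression. The ordinary reporter screen is right.

First, I will gate on live single cells and set the EGFP boundary from each line's own mock sample, since autofluorescence differs between lines. The bright A549 cells tell me the stock and detection worked.

Second, I will tabulate percent positive, median fluorescence and viability at every dose. I want the lowest dose that transduces most cells while leaving them healthy.

Third, I will rank the lines on that basis. The two that are bright at 100 PFU per cell lead, and the dim one is a reserve. I will set aside the three dark lines and record them as having no detectable reporter expression under these conditions.

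Fourth, I will repeat the transduction in the leading pair and measure cytokine in the supernatant by ELISA at 48 hours, normalized to viable cell number. Mock wells and a vector without the cytokine will show how much the cells secrete on their own or in response to the vector.

I will send the names of the two bright lines on Friday, with the working dose, and note that the ELISA will confirm secretion.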